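Anyone digesting blood plasma would assume that enough water makes its impurities harmless. But dilute the plasma and protease together, and cleavage stays depressed. Small solutes, perhaps salts, are responsible, and you recover the missing activity by dialysing them away.

Now take the enzyme assay for oxidised glutathione. Wash your blood extract with dichloromethane and the reaction slows, probably because a little solvent stays dissolved. Treating the standards identically corrects the bias, but gives you no signal back. Both enzymes suffer from something delivered with their substrate.

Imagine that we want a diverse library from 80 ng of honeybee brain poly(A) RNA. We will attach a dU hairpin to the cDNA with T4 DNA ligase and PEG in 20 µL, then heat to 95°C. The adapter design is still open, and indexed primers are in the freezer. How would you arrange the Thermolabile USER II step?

Ask what gets delivered with this substrate. It is an entire completed reaction. That is our plasma or solvent-washed extract, and USER II is the enzyme at risk. Hairpins left shut amplify poorly, so we would lose transcripts, and no standard could calibrate them back into the library.

You might test free adapter in ligation buffer and see nearly all of it cut. But in the heated ligation, even diluted twofold, only about a tenth of ligated product opens. We don't know why. After purification, about 85% opens, and the column takes only around a tenth.

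So put your dU in the stem, which cleaves better than the loop. Bring the cooled ligation to 50 µL, run it through a silica column that holds short single strands, and elute in 16 µL water. Add 2 µL each of 10× CutSmart and USER II, give it 15 minutes at 37°C, and purify once more before PCR.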